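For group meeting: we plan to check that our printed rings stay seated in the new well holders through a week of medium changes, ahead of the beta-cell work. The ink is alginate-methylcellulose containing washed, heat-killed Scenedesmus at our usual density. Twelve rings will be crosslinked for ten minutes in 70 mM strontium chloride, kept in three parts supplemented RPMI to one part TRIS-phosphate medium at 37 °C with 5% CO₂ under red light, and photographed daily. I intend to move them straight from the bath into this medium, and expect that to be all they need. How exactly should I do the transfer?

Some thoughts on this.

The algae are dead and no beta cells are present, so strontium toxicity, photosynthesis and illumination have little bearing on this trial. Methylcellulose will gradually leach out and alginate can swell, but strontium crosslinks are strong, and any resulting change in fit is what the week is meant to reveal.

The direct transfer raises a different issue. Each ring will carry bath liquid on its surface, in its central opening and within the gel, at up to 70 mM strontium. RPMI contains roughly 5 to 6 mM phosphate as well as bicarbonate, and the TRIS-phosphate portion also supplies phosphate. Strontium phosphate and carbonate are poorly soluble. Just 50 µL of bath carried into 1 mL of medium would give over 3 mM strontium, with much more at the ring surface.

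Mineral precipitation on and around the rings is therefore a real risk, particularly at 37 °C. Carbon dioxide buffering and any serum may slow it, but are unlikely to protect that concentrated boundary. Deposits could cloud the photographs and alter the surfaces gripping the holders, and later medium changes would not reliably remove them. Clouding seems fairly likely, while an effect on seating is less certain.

Would either prevent the trial from answering its question? The photographs only need to show whether a ring is in its holder, which a little haze will not hide. Seating depends mainly on the ring's size and stiffness, and a fine deposit is unlikely to change those much. Draining removes most of the carried liquid, and each medium change dilutes what remains dissolved.

The other reason for an intermediate step would be to protect living algae as they leave the bath for a mostly mammalian medium. These Scenedesmus are heat-killed and serve only as filler, so there is no survival to protect. That question belongs to the later work with live cells.

Direct transfer is therefore all these rings need. After the ten minutes, lift each with a sterile spatula and let it drain, making sure the central opening empties. Seat it in its holder, cover it straight away with the warmed 3:1 medium added gently down the well wall, and take the starting photograph.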